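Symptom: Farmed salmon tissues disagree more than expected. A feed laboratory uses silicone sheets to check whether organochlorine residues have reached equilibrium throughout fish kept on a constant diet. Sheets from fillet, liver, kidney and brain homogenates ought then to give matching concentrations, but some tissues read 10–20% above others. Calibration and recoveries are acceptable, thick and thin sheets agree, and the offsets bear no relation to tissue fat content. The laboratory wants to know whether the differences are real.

Possible cause: The sheets have absorbed unequal amounts of residue-bearing lipid. The lack of a trend with fat content does not exclude this, because uptake is a property of the particular tissue. In marine mammals, for example, expect brain to give up about half as much lipid as the leaner kidney. That figure is tentative and cannot be assumed for fish.

Remedy: Repeat the exposure with individually tracked sheets.

1. Record each solvent-cleaned sheet's dry mass, m, on a microbalance.
2. Once it has equilibrated, wipe it, give it a quick water rinse, dry it and weigh it again.
3. Express the increase as a fraction, f, so that 0.6% becomes 0.006.
4. Divide that sheet's blank-corrected residue amount by m(1 + Kf). Use the residue's lipid/silicone partition coefficient for K, or about 23 failing that.

Avoid a single factor for the whole fish, since gains may differ by a factor of two or more.

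Verification: Use blanks and replicates to confirm that the gains exceed weighing noise. Offsets that vanish after correction point to lipid carryover, while those that persist may be biological.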